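How can a strong effect disappear from a careful measurement? In mice with Fabry disease, enzyme therapy lowers one class of stored kidney lipid while others hardly move, for reasons unknown. Summing the classes makes good and mediocre treatments look similar.

Likewise, faster splicing should tilt the RNA signal along an intron, a segment cut from new transcripts. The profile can stay level, probably because excised introns remain in the sample and tilt it back. Both readings blend components that respond differently.

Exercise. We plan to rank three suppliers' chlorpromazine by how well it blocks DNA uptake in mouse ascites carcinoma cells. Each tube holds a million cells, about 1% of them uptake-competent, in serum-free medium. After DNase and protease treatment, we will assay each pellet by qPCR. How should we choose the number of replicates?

Solution. Each pellet blends unlike components too, and replication cannot remove the resulting bias. Competent cells match the responsive lipid or new transcripts. The remainder, like the excised introns, can oppose them: chlorpromazine can raise this signal about thirtyfold despite stripping, probably by making ordinary cells leaky. We could end up ranking membrane damage very precisely.

Run a titration before fixing numbers, without borrowing doses from another cell type, where the drug may act differently. Add an impermeant dye alongside fluorescent DNA. Calculate the newly leaky fraction times its relative DNA load, divided by 0.01. This must be well below the smallest difference between suppliers that matters. If it isn't, try sorting intact cells. Only then estimate the variance and set the replicates.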